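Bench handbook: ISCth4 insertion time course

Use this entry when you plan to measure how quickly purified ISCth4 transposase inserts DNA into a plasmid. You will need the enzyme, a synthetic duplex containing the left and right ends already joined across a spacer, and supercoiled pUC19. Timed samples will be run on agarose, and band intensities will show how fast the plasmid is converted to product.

1. Leave the pUC19 uncut. Supercoiling is a problem when ISCth4 must join ends on a donor plasmid, but this duplex supplies a finished junction and the plasmid is the target.
2. Check on a gel that the stock is mostly supercoiled, because ISCth4 inserts junctions much more slowly into linear target.
3. Include a tube without enzyme, so that background nicking is not counted as insertion.
4. Mix enzyme, junction and supercoiled target in magnesium buffer, then stop and quantify the samples as usual.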